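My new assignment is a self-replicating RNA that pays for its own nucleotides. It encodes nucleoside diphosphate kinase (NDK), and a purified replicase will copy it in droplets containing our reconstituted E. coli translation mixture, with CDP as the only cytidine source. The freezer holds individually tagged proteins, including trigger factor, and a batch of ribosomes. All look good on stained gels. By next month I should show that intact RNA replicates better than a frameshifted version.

That comparison only works if the droplets cannot already make CTP. Good gels don't reassure me, because one part per thousand of host NDK in a micromolar protein gives nanomolar enzyme, which could feed both RNAs.

Above all, trigger factor stays in the freezer. Its NDK activity can survive rigorous repurification, for reasons that aren't established. Translation doesn't require it, so omission comes before extra columns or new strains.

I need activity readings on each ingredient, both as found and once cleaned. Each goes in at twice working strength with 2.5 mM ADP, 1.25 mM CTP, 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Two hours at 37°C is followed by a fluorometric ATP measurement. Parallel tubes lacking CTP will account for myokinase.

Every tagged protein I keep, replicase included, needs two stringent affinity passes. I'll begin with high salt and nonionic detergent and tune from the readings.

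Ribosomes need two washes. The base is 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Each wash means twentyfold dilution in base containing 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol, two hours at 150,000 g and 4°C, then rinsing and dissolving in base with 30 mM KCl. Three tenfold dilutions in that last buffer, each reconcentrated on a 30 kDa filter, clear the residue.

Before making droplets, I'll assay the complete mixture against a blank and 1.6 and 16 nM NDK, then verify that NDK mRNA promotes replication. I'll also test CTP formation with and without creatine kinase and myokinase in turn, as their role is uncertain.

I expect poorer translation, so I'll check yield and reserve some original mixture for confirming expression. With only one laboratory's experience behind this procedure, my own assays must decide when the stocks are ready.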